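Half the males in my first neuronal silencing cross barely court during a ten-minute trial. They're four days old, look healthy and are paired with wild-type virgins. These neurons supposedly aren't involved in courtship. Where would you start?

I'd start by testing both parental controls alongside the silenced males, because a first courtship assay often gives weak results for reasons unrelated to the neurons. Cross the driver and the effector separately to your background strain, and film about 20 males per genotype, plus wild type, in the same sessions. Score latency and the fraction of time spent courting, blind to genotype.

If the controls are poor too, fix the conditions. Collect males at eclosion, house them singly, avoid CO2 for at least two days before testing and load them by aspirator. Test in the first few hours after lights-on, at 25 °C and around 50 to 60% humidity, with virgins three to five days old. Chambers about 10 mm across help the pair meet quickly. Most wild-type males should start within a couple of minutes.

Since it's half the males, also check today whether something is segregating. A balanced or heterozygous parent gives two classes of sons, so score markers and eye color on courters and noncourters separately. White-eyed or very pale-eyed males track females poorly. Check the cross direction too, since sons don't inherit their father's X-linked transgenes.

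If just one parental control is low, suspect that line's background or, for the effector, leaky expression. Backcross for about five generations or try another insertion.

If only the silenced males are low, use the videos to compare walking speed. Sluggish males suggest a general motor problem, while active males that ignore females suggest a sensory or courtship defect. Either could come from expression outside your intended cells, so check the driver with GFP in the brain, nerve cord, antennae and forelegs. Then try a second driver, and restrict silencing to adults with tub-Gal80ts, rearing at 18 °C and shifting to 30 °C for two or three days along with the controls. If the defect survives both tests, these neurons may well matter for courtship.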